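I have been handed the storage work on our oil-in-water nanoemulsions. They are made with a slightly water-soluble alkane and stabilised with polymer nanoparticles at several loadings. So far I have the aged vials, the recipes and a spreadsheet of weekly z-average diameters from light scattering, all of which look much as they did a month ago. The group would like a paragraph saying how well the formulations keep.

Before I write "stable", would these numbers have shown me otherwise? They might not. This oil can ripen through the water, and a z-average can sit still while the distribution spreads or splits in two. That behaviour is known from only a few similar systems, so I need to check ours.

I'll start by pulling the first and last polydispersities from the instrument files, since a clear increase would indicate broadening. What I most need, though, is analytical centrifugation, because it sorts droplets before detecting them.

The old vials cannot give me a fresh baseline, so I'll remake each formulation and run replicates on day zero and weekly. Diameters follow from d = √[18ηv/(Δρa)], using aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. Then I'll overlay the volume-weighted cumulative curves and ask whether the width, mean or coarse tail has moved beyond replicate scatter. I'll watch width most closely, especially at the highest loading.

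For now, my paragraph will say that the z-averages barely changed, that they can miss ripening, and that the extent of coarsening is undetermined.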